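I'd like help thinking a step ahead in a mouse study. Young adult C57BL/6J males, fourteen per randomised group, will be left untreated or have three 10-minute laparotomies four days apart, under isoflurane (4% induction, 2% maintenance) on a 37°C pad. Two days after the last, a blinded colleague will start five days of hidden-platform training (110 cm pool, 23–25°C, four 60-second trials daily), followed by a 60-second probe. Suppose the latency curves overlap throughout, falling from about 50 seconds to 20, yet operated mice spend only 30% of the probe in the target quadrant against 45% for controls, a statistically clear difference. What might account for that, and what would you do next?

Your two measures ask different things. Latency falls as a mouse learns to leave the wall, search efficiently and climb onto the platform, even if it never learns the exact location. In a 110 cm pool, circling at the right distance from the wall can plausibly give 20-second escapes. The probe asks where the mouse searches, and 30% is close to the 25% expected by chance.

I did consider whether a sore abdomen could slow swimming. That should lengthen latencies most in early training, nearest the surgery, yet your curves overlap throughout. Quadrant share is also fairly insensitive to speed. It would take substantial floating or wall-hugging, appearing only at the probe about a week after surgery, to lose 15 points. That is unlikely, and your tracks will show it directly.

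Attribution is a more real limit. Untreated controls miss the isoflurane, handling and any analgesia as well as the incision, so the difference belongs to the whole repeated procedure. Such brief anaesthesia is the less likely cause in young adults, but this design can't separate it.

I would read the result as a real impairment of spatial memory with preserved escape learning, most likely because operated mice reach the platform using less spatial strategies. Poorer retention is the alternative, especially if the probe comes a day after training. Start with the existing tracks: classify late training paths as direct, scanning or circling, and extract speed, proximity to the platform site and crossings. Split the probe into time bins too, since accurate early searching followed by departure would suggest reduced persistence. Then run a cohort with an anaesthesia-only arm and matched analgesia, probing separate groups shortly after training and at 24 hours. A deficit at both times would point to weak place learning, whereas one only at 24 hours would point to retention.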